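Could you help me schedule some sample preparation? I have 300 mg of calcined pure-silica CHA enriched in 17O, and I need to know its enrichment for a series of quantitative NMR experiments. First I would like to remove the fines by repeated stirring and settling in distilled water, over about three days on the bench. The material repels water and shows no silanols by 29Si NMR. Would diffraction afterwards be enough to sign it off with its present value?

No, because three days in distilled water will cost you label. CHA exchanges framework oxygen with room-temperature water despite being water-repellent and showing no silanols, and it can remain nicely crystalline throughout. Shaking in place of stirring reduces exchange but does not stop it. Here is the order I would follow.

1. Try to avoid wetting the labelled batch at all, and do the aqueous work on unlabelled CHA. Survival of the label in storage isn't established, so check even dry stock when you use it.
2. If the fines must come out in water, start with a small portion. Put half through all three days and set half aside dry.
3. Dry both the same way, weigh them, and acquire short-flip-angle 17O magic-angle-spinning spectra. Lower intensity per unit mass in the wetted half, beyond your scatter, measures the label lost.
4. Decide from that whether you can afford to process the rest.

If you go ahead, retire the present value and recalibrate the dried product against a standard of known enrichment.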